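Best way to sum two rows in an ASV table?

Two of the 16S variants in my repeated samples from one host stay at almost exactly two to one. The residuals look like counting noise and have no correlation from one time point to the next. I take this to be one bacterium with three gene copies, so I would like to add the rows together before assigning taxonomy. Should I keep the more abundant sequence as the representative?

Keep both for now, and assign taxonomy first. Two different bacteria tied to one microhabitat can give exactly that pattern, including the uncorrelated residuals. Adding their rows would delete an organism and hide an association.

After classifying them, calculate their mutual identity. Then download whole genomes for both taxa and their neighbors, and find each variant's best full-length match in every genome. That search carries the decision.

- If both occur exactly, at distinct loci in the same genome, sum the rows. See whether the copies are also near two to one, and whether any sample has plenty of just one variant.
- If each belongs to a different taxon and fits the other's genomes badly, retain both rows. For scale, copies within a genome seldom differ by much over 1%.
- If they are close but no genome has both, run your analysis each way. Your strain may be unsequenced.

Check correlated pairs with drifting ratios too, since strain mixtures can make real copies drift. These rules are only lightly tested, so verify important merges with isolates from your host.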